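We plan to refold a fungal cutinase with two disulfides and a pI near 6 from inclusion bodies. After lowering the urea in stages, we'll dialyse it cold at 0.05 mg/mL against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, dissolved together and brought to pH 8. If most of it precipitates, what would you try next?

Most people would blame protein concentration, but at 0.05 mg/mL you are already very dilute. I'd look at the adjustment that follows your additive. A supplement can help both directly and by changing the medium, and restoring the medium strips out the second contribution.

Left alone, your free base would take the buffer to roughly pH 10–10.5. For one chitinase, reversing that rise brings on aggregation, possibly because charge repulsion weakens and disulfide exchange slows. For a cutinase this is only a suspicion, but you could end up abandoning arginine after neutralising part of its benefit.

Next, set the phosphate and salt to pH 8.0 before adding 8.71 g/L free base. Record the cold pH and leave it untitrated, then take separate portions to 9 and 8 with HCl. Dialyse a small bag in each, using fresh urea and keeping the exposure cold and brief, since alkali can damage proteins. Compare total recovered cutinase activity at one assay pH before choosing a bath for the rest.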